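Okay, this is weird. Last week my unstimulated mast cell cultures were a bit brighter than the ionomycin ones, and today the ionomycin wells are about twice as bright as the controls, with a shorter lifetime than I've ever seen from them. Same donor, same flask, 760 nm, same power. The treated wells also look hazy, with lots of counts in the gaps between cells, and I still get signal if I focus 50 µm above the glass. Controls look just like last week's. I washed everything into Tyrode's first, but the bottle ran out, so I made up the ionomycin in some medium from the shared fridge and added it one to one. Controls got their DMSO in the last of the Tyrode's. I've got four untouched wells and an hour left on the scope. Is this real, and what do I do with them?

The extra brightness is almost certainly background from the medium, since there are no cells 50 µm above the glass. Phenol red is my best bet for the short lifetime, and riboflavin and serum can add to the haze. The cells may have responded underneath, but these images can't establish that.

Keep the medium out of your four wells, and spend the hour like this:

- Take five minutes to image cell-free medium, diluted one to one with buffer, at the same settings. Similar counts and decay to your haze confirm the cause. If it's dark, add ionomycin to test the stock, and check that the tube isn't A23187, which fluoresces.
- Take ten minutes to record baselines at marked positions in all four wells, which should still be in Tyrode's.
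- Treat two wells with ionomycin at last week's dose (typically 1 µM) and two with matched DMSO, ideally 0.1% or less. You don't need fresh buffer: withdraw 50 to 100 µl from each well, mix the DMSO stock into it and return it gently.
- Reimage at about 5, 15 and 25 minutes, including last week's time point and staggering additions so the timings match. Take a brightfield image for degranulation and a frame above the cells in each well.

If you can borrow phenol red-free HBSS with calcium and magnesium, use any spare time to wash the hazy wells and their controls two or three times and reimage. Go gently, because mast cells lift easily. Avoid calcium-free PBS for stimulation, as the response needs external calcium.

Keep the earlier files, but leave them out of the comparison. Subtracting a constant won't correct the lifetimes, and the two groups were in different solutions anyway.

Before leaving, collect the four supernatants, spin them and keep the cells for lysis. A beta-hexosaminidase release assay will tell you whether they degranulated, whether or not last week's slight dimming returns.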